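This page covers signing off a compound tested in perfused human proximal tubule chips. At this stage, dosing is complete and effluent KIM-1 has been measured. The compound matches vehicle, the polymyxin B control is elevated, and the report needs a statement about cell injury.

1. Run live/dead and nuclear staining in every chip group. KIM-1 can remain unchanged at tenfold a cell-killing concentration even when polymyxin B raises it. How often is unknown.

2. Compare percent viability, 100 × (nuclei − dead cells) / nuclei, with vehicle. Average at least three random regions per tubule, since chips are the replicates.

3. Assay inlet medium, effluent and lysates for parent and metabolites by LC–MS/MS, because devices can absorb the dose.

4. Sign off "no detectable injury" only with negative direct measures and verified exposure.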